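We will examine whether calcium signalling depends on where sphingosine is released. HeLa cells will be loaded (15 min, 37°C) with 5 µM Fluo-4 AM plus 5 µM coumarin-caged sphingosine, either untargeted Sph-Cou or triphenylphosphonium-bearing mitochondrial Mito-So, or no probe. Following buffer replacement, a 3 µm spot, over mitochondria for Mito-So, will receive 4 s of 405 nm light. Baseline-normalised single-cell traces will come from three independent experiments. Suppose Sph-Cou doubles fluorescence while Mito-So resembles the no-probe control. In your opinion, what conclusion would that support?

If this comparison misled you, the likeliest hidden step would be delivery, since the no-probe control cannot show how much sphingosine Mito-So releases. Poorer uptake could mimic a location effect, but it would have to be poor enough to turn a doubling into no detectable response. That seems unlikely. Both probes are lipophilic and loaded identically, and triphenylphosphonium concentrates cargo in polarised mitochondria, exactly where you aim the light. Both also use coumarin photochemistry, so a gross difference in uncaging is not expected. Comparing coumarin fluorescence within the spots would provide a rough check of dose.

Mito-So might instead impair the cells' ability to respond, for example by depolarising mitochondria. After only 15 minutes of loading, however, that is more likely to reshape a calcium transient than abolish it. A response to histamine afterwards would show that the cells remain competent.

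I would take the result as support for location-dependent signalling: sphingosine released from the untargeted probe raises cytosolic calcium, whereas sphingosine released in mitochondria does not detectably do so under these conditions. It does not identify the responding calcium store or exclude small changes within mitochondria, which Fluo-4 would report poorly.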